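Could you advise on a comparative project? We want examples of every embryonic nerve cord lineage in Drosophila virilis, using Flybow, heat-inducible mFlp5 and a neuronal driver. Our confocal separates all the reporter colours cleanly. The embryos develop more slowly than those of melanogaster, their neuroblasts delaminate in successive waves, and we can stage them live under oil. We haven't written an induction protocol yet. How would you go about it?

Colour bleed-through is what people generally ask about, but your microscope has that covered. I would build the protocol around those successive waves. You want a complete set from a population whose members develop on different timetables, using a trigger that lasts minutes.

It is natural to trigger as early as possible and rely on inheritance. That works only if the ancestors can actually be marked. If marking becomes possible later, an early trigger catches mainly the front of the queue. For you, that could mean few clones from the last neuroblasts, and an apparent species difference created by your schedule.

I can't be sure that virilis behaves this way. In melanogaster, though, the pattern of Flybow clones suggests that recombination happens in delaminated neuroblasts, frequently after their first division, rather than in the neuroectoderm.

Start with two cohorts, each shocked once, one at stages 5–8 and the other at stage 11. Stage by morphology, since melanogaster hours won't transfer. Try 28 minutes at 37°C, adjusting for survival and well-separated clones. Keep a running count of lineages in each cohort, which should reveal whether late ones depend on the later shock. For any that remain rare, shift the shock toward their delamination before screening more. Finally, expect that many clones may omit their first-born neurons, and check with DiI before claiming that virilis lacks one.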